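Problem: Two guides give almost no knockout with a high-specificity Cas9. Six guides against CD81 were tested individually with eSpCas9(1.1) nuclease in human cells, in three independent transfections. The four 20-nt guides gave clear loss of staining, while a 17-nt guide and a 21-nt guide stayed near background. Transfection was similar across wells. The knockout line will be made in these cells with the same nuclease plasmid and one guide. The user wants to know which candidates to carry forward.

Rank the guides by the knockout you measured, and carry forward the best one or two. For each well, subtract the non-targeting background from the CD81-negative fraction and divide by the transfected fraction. Use the spread among replicates to decide whether the leaders really differ, and favor fewer predicted off-targets when they do not.

A ranking like this can mislead when the guides are destined for a paired D10A nickase. In that case, a poor cutter, even one with a shortened or lengthened spacer, may perform well beside a partner, so pairs have to be tested with the nickase itself. Here the line will be made with the very nuclease used in the test. The measurements therefore describe the activity you need, and a nickase screen would add nothing to the decision.

Set the two weak guides aside. High-specificity nucleases often tolerate altered spacer lengths poorly, and you already have working alternatives. Transfect your chosen guide, isolate clones, and confirm the knockout by staining and by sequencing the target site.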